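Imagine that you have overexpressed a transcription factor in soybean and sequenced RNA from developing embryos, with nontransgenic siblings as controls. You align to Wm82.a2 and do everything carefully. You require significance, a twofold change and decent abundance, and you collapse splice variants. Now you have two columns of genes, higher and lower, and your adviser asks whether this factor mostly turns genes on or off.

Before answering, find out how many are ribosomal DNA. This annotation calls dozens of those segments genes. If one group retains less rRNA, they drop together, pass all your filters, and might fill a quarter of that column or more. So search your transcripts against nuclear and organellar rRNAs, flagging about 90% identity across 100 bases. Set those models aside, keep the ribosomal protein genes, renormalize and retest. Show both columns' totals before and after. We have little evidence on how often this matters, and that comparison tells you for your own embryos.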